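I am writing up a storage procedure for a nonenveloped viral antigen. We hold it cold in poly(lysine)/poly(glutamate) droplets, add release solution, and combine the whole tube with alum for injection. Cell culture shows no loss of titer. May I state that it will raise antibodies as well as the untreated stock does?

Using the whole tube means that both polymers get injected. They may shield antibody sites or take up room on the alum, so the safer prediction is reduced IgG, despite intact infectivity and poly(lysine)'s reputation as an adjuvant. That prediction has only narrow support, so test it. Immunize with unheated released and untreated antigen, matching antigen and alum amounts and including vehicle and polymer controls. Titrate sera against native antigen. Make your claim only if the confidence interval for the geometric mean ratio, released over untreated, lies above a margin set beforehand.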